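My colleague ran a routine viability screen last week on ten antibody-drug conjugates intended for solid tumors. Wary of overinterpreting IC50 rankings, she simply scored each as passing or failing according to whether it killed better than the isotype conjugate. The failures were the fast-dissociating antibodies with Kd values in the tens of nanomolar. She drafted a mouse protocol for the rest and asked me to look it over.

Her shortlist may exclude the eventual winner. Cultured cells can die nonspecifically before moderate binders engage, although those binders may spread better through tumors and circulate longer. I advised admitting every sound conjugate that internalizes and shows specific cell binding when tested well above Kd. She should compare them with isotype in xenografts, dropping matched doses threefold until they separate. Six to seven weeks of tumor measurements and at least three of blood sampling can expose regrowth and late clearance. The evidence is limited, so she should choose on her own low-dose durability and tolerability results.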